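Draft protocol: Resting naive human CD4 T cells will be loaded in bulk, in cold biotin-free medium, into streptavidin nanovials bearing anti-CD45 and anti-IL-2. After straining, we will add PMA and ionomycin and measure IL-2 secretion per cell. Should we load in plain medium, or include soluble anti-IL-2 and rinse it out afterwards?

Comments: Free biotin interfering with the coating is the usual worry, but your medium has none.

Cells do share liquid with all the capture surfaces, which allows one cell's product to mark another's compartment. That requires release during loading. Plasma cells supply it even on ice, creating false positives unless soluble anti-IgG is added first and removed before warming.

Resting naive T cells make IL-2 only after activation, and you activate them after straining. A loading blocker would have nothing to intercept, so take the first option.

1. Load on ice in plain medium for an hour.
2. Strain and rinse away unattached cells.
3. Add the stimulants in warm medium and incubate for the few hours that IL-2 production needs.
4. Chill, stain and analyse.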